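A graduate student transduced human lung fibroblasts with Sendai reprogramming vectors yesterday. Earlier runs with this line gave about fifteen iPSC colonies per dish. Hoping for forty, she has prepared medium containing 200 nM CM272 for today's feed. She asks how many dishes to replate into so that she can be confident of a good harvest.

**Why is the usual tactic of adding the enhancer and plating spare dishes unsafe?**

Every dish could be blank. CM272 induces interferon genes that probably halt Sendai RNA replication, cutting off the factors, and it cannot reprogram cells alone.

**What should she do instead?**

She should feed drug-free medium and expect about fifteen colonies per dish. CM272 belongs in an episomal or lentiviral run, where it can roughly triple yield.

**How certain is the danger?**

Evidence is slim. She can check by comparing three expendable treated wells with three vehicle wells.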